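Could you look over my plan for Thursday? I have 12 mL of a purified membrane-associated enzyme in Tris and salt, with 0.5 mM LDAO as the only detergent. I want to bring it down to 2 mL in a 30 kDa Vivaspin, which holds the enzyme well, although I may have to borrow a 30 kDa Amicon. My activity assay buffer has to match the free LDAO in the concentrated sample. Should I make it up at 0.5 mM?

The usual approach is to assume that a detergent smaller than the cutoff leaves with the buffer, and its flaw is that the cutoff predicts detergent retention poorly. The device and the starting concentration both matter. Protein-free LDAO at 5 mM, for example, rises three- to fourfold during a tenfold spin in a 30 kDa polyethersulfone Vivaspin, even though its micelles are smaller than the rating. With a buffer like that, you would need to measure the detergent before matching anything to it.

Your buffer, however, contains only 0.5 mM LDAO. That is below its critical micelle concentration, and at this level it passes freely through both brands at 30 and 50 kDa. Your sixfold concentration will therefore leave the free level unchanged. Any LDAO bound to the enzyme stays with the enzyme, but it is not part of the free concentration you want to match.

Use the Vivaspin, or the Amicon if it also holds your enzyme, and spin to 2 mL. Make up the assay buffer with 0.5 mM LDAO as planned.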